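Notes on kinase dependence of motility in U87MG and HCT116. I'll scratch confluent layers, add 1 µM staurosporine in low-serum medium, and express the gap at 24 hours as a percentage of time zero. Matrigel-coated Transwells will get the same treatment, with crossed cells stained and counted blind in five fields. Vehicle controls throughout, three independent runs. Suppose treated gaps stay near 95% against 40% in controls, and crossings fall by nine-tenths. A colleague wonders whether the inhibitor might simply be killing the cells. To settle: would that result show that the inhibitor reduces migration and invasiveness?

Let's follow a cell at the scratch edge. It has just lost its neighbours and most of its serum when 1 µM staurosporine arrives. The drug enters within minutes and inhibits a wide range of kinases, many at low nanomolar concentrations, including those that maintain adhesion and survival. Within roughly an hour, our cell is losing its stress fibres and retracting. Over the next several hours, its mitochondria are likely to release cytochrome c and its caspases to switch on. This is a standard dose for deliberately inducing apoptosis, and low serum removes some protection. By 24 hours, the cell is probably dying, dead or detached.

Its counterpart in the Transwell fares no better. Freshly detached and transferred, it must reattach, work through Matrigel and squeeze through a pore. That takes many hours, so apoptosis is likely to overtake it before it can be counted underneath.

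How much death would we need to explain the numbers? Controls close 60% of the gap and treated cells 5%, so both assays show about a 90% loss. Losing a tenth of the cells couldn't explain that, but having most of them dead or dying could, and that is what we expect here. U87MG may succumb more slowly than HCT116, but we can't expect either to remain healthy. Motility may well stop before death, yet our endpoint cannot separate the two, and vehicle controls don't help.

So the result would not show reduced migration or invasiveness, and our colleague's explanation is the likeliest. We should titrate down into the low nanomolar range, measuring viable cell number, annexin V and caspase activity in each line under the same serum and timing. We can then track living cells by time-lapse and repeat the Transwells at a dose that preserves viability. If movement falls only where cells are dying, we report cytotoxicity.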